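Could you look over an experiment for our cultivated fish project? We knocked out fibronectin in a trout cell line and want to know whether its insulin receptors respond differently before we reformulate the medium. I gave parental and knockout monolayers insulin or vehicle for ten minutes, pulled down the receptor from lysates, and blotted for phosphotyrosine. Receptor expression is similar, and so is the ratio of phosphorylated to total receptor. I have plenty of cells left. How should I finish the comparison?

Normally one would compare those ratios and stop, but their denominator includes internal receptors that the insulin never reached. Removing a matrix protein can shift the surface share at constant total, so fewer exposed receptors responding more strongly could look like no change.

1. Repeat the stimulation with extra dishes of each line. Leave these unstimulated, since insulin drives internalization.
2. Label the extra dishes with membrane-impermeable biotin, quench, lyse, and collect on streptavidin. Confirm that cytosolic proteins stay out and that omitting biotin removes the signal.
3. Calculate S as captured insulin receptor over a surface control that is stable between lines. Measure total receptor, T, in the input, and take R as phospho/total minus vehicle.
4. Normalize each to the parental line, compute R × T/S within each replicate, and then average. Present it with R and S.

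Evidence for such shifts comes from one cultured receptor system, so let your own S show whether trout cells have one. Test growth before changing the medium, because activation per surface receptor need not predict it.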